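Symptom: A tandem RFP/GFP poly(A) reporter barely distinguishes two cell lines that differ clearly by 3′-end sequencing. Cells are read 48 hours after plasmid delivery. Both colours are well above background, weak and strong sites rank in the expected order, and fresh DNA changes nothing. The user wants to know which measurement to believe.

Suspect the transient format, which can conceal a cell-line difference while the controls behave normally. Reducing the plasmid dose is not an established fix.

Move the reporter into an inducible piggyBac vector and integrate it, preparing three pools per line. Do the same for a control with no proximal site. Allow two weeks of selection for free plasmid to clear, then induce for two days. Compare median log2(RFP/GFP) in RFP-positive cells after subtracting each line's control. This remedy is not widely tested, so confirm that the higher-scoring line also favours proximal sites by sequencing.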